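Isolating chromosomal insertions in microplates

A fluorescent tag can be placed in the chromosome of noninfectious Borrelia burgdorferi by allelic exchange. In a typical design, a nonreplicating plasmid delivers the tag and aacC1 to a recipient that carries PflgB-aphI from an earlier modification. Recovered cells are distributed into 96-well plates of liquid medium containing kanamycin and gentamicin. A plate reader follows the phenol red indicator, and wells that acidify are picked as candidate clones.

The reader detects growth, which indicates a recombinant only if the recipient cannot grow. Combining the two standard doses does not ensure this. PflgB-aphI can increase the gentamicin minimum inhibitory concentration (MIC) about fourfold, from around 20 to 80 µg/mL. At the conventional 40 µg/mL, unchanged cells may fill the plate and hide the rare recombinants. Use at least 80 µg/mL, and establish the dose on the marked recipient before electroporation.

First, grow that recipient, a strain with neither marker, and a known aacC1 strain. Dilute each to 20,000 cells/mL. Prepare twofold gentamicin dilutions to give, for example, final concentrations of 10 to 640 µg/mL, and include drug-free wells. In at least duplicate, combine 100 µL of double-strength drug with 100 µL of cells.

Next, incubate at 34°C in 5% CO2 for four days or longer. Inspect at least five dark-field views in each well, treating even one motile spirochete as growth. Incubate for several further days and look for orange or yellow medium. The MIC is the lowest concentration at which wells remain red and lack motile cells.

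Then choose a dose that meets both the 80 µg/mL minimum and the recipient's MIC while remaining far below the resistant strain's MIC. For a recipient inhibited at 80, a dose of 160 µg/mL allows for the larger inoculum and longer incubation of a real selection, although this margin has not been validated. Kanamycin remains at 200 µg/mL.

Finally, plate the transformation alongside no-DNA wells of equal density, keep those controls until the last clone is picked, and verify the insertion by PCR. Any clones previously picked at 40 µg/mL need passage at the higher dose beside the recipient, followed by PCR.

These concentrations rest on limited liquid-culture evidence. Measure them again when changing background or cassette, or when moving to semisolid medium.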